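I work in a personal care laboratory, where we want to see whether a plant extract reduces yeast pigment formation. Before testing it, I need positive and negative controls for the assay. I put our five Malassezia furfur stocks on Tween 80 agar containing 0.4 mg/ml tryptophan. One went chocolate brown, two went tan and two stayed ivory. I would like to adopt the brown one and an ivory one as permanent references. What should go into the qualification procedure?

Your ivory reference needs the most scrutiny, because it could turn brown as soon as the assay medium changes. Tween 80 agar can conceal pigment capacity at this tryptophan level. Strains differ in their response, and a separate carbon source and sulfate both encourage colour.

Qualify all five stocks on peptone-free mDixon. Each litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar, with no ammonium. Run 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, reading on days 4 and 8 beside uninoculated plates. Then challenge whatever remains ivory for about ten days on sulfate-containing minimal agar with glucose and lipids.

Follow the candidates in broth for a week and calculate (supernatant OD400 − blank OD400) / culture OD600. Approve a negative control only if it grows comparably, remains pale on both bases and is low in your target indoles by LC-MS. You may find that none qualifies. Later, include the extract in your blanks, and remember that activity in culture may not predict activity on skin.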